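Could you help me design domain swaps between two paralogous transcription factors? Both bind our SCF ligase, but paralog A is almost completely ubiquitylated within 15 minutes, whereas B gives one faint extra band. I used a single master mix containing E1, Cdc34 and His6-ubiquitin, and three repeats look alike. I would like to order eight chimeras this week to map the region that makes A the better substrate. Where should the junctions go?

Hold the order until you know that A is still better with untagged ubiquitin. A His6 tag on ubiquitin can sharply reduce modification of one substrate and leave another untouched. Your master mix and repeats would preserve that bias, and the chimeras could end up mapping sensitivity to the tag.

1. Set up A and B with both untagged and His6-ubiquitin, each with a no-ligase control. Adding Flag-ubiquitin helps separate a His6 effect from a broader intolerance of tags.

2. Use 0.2 µM substrate, 75 µM ubiquitin, 170 nM E1, 0.25 µM Cdc34, 50 nM neddylated SCF and 5 mM Mg-ATP at 30°C. Within each comparison, vary only the ubiquitin.

3. Stop aliquots in SDS sample buffer at 0, 2, 5, 15, 45 and 90 minutes, and blot for each paralog.

4. Measure the unmodified band, U, on unsaturated exposures. Plot 1 − U(t)/U(0) and compare initial slopes after subtracting the no-ligase slopes. Ladders detected with different antibodies cannot be compared by brightness.

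5. Let the outcome decide the cloning. If only B improves without the tag, your original comparison was biased, and only the gap that remains is worth mapping. If both improve similarly, suspect the tagged stock or a general tag defect. If neither improves, check B's folding, its binding under assay conditions and any priming modification it needs.

6. Test UbcH5b separately, since the E2 can change both rate and product type. If it is slow, try 1 µM E2 with 150 nM ligase.

I cannot predict whether B will recover. Support for this effect is limited to qualitative evidence from one ligase, and surface charge is not a validated guide to which proteins suffer. If a clear difference survives with untagged ubiquitin, place your junctions between the aligned domains and assay every chimera with untagged ubiquitin too.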